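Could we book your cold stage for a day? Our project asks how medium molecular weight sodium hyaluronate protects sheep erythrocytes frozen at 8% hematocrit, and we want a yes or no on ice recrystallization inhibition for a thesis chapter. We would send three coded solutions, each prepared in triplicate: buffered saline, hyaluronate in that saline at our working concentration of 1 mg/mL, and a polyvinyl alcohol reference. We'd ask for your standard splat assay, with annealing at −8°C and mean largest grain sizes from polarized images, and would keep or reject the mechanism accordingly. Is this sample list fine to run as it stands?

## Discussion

The saline is a good choice, because it keeps liquid between the grains and avoids the false positives you can get in pure water. Polyvinyl alcohol is a suitable reference, and coded triplicates are fine. So the list can tell us whether hyaluronate inhibits recrystallization by itself. Since you will keep or reject a mechanism on the result, I also need to check whether those wafers resemble your frozen suspension.

At −8°C, the liquid in equilibrium with ice is about 4.3 osmolal. Starting from 0.3, your saline concentrates roughly fourteenfold, leaving about 7% unfrozen. An 8% hematocrit sounds dilute, but the cells are largely pushed into that same space. Even shrunk to half their volume, they would make up over a third of everything between the crystals. That could change channel geometry and water transport, and a viscous polymer among crowded cells may behave quite differently from one in clear brine.

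Then there is lysis. At roughly 330 mg of hemoglobin per mL of cells, your suspension carries about 26 mg/mL. Just 4% hemolysis would release as much protein by mass as the hyaluronate you add. The cells are therefore a major ingredient of the boundaries where recrystallization happens.

I would expect hyaluronate alone at 1 mg/mL to look weak or inactive beside polyvinyl alcohol. Whether it slows grain growth with cells present is something I can't predict, but those proportions make me fairly sure a cell-free negative would be insufficient to reject the mechanism.

Do book the day, but add two coded samples in triplicate: erythrocytes at 8% hematocrit in saline, and the same suspension with 1 mg/mL hyaluronate. Base the chapter's yes or no on that pair, with your original three showing whether any effect also occurs without cells.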